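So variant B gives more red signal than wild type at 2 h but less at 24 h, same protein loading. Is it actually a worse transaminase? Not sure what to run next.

Not necessarily. B may be faster but less stable, but I'd distrust the 24 h reading first. The red product precipitates, clumps and sticks to plastic, so a well with more conversion can read lower. If B's own signal fell between 2 and 24 h, that points strongly to the readout, since enzyme death alone would give a plateau.

Run both enzymes in triplicate, using separate capped tubes for 0, 0.5, 1, 2, 6 and 24 h, with no-enzyme and no-acceptor controls. Quench with an equal volume of acetonitrile, spin, and measure the amine product by HPLC, or donor loss if that's easier. Without HPLC, and assuming your donor is nitrophenylethylamine, seal a plate with clear adhesive film and shake it upside down, so the pigment collects on the film as a transparent layer. Read upright at 440 nm through that same film each time, checking linearity with fully reacted 0.1 to 1 mM pyruvate. Alternatively, dissolve the pigment in each whole reaction with DMSO before reading.

Alongside that, hold each enzyme in buffer with PLP at reaction temperature for 24 h, then compare its initial rate with a fresh sample's. Also add fresh enzyme to a spare 24 h reaction, because some transaminases only lose activity during turnover.

If B matches or beats wild type in the rerun, the reversal was an artifact. If it stalls early and fresh enzyme restarts the reaction, it is losing activity, so try 0.5 to 1 mM PLP and running 5 to 10 °C cooler. If fresh enzyme does little, test for inhibition by adding product at the start. A faster but fragile B is still worth keeping for short reactions or further engineering.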